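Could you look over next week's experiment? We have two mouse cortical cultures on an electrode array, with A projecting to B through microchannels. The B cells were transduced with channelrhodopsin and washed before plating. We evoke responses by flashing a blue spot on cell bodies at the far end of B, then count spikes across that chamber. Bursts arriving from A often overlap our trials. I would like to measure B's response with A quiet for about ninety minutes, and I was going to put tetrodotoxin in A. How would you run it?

Go ahead with tetrodotoxin (TTX). What decides the matter is where your stimulus starts its spikes.

Upstream TTX causes trouble when the test volley is launched from axons inside the microchannels. The drug can apparently reach those segments despite an opposing flow, and most evoked responses can be lost. For that design I would use CPP and CNQX in A to preserve conduction. Your light excites B's own neurons, far from the channels, so the axons from A carry no part of your stimulus. You can afford to silence them completely, and TTX will also stop intrinsic firing in A that synaptic blockers would spare.

I would run the session as follows.

1. Record spontaneous activity in both chambers, followed by a baseline series of flashes. Fix the spot position, intensity, duration and interval for the whole day.
2. Bring A to 1 µM TTX using warmed, equilibrated medium.
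3. Keep the surface in B about 2 mm above that in A, including during the addition. This gives around 20 Pa of pressure toward A. Judge by height, since equal volumes can stand at different levels in different wells.
4. Leave the first 20 minutes after pipetting out of the analysis.
5. Confirm that A has stopped firing and that B remains active, including near the channel exits.
6. Repeat the flashes and count spikes per electrode in the same window you used at baseline.
7. Run the same schedule with a sham medium exchange, so that you can separate the loss of input from handling and repeated illumination.

Spontaneous firing in B can be expected to hold up over ninety minutes, although devices vary, so take another short recording at the end to check yours. Describe the result as B's network response to local optical stimulation without spiking input from A, since the counts include recurrent firing within B.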